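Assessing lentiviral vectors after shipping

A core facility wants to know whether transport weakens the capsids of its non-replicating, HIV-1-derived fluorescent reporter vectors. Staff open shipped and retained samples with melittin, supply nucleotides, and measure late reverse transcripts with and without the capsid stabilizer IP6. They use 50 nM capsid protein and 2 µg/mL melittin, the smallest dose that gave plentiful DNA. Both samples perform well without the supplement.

This result cannot yet establish stability. Below about 2.5 µg/mL, melittin can support synthesis while masking the need for IP6, possibly by leaving protective membrane. Evidence is limited and the threshold may vary, so test each preparation. Confirm that the signal requires dNTPs, then run 1, 2.5, 5, 10 and 20 µg/mL melittin with and without 40 µM IP6. Divide supplemented by unsupplemented late copies. Compare the samples at a dose, probably near 10 µg/mL, where this ratio reaches a high plateau and supplemented yield stays strong.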